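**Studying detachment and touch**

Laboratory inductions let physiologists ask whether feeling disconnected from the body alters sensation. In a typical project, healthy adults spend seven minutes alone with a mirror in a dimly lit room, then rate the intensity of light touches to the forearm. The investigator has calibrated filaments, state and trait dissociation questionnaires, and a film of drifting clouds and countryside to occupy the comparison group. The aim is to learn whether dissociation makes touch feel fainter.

Passively watching neutral scenery alone in dim light raises dissociation in its own right. Absorption increases across the trait range, and depersonalization/derealization (DPDR) increases in average and high scorers. A film group therefore receives a weak version of the treatment, which can conceal a real effect. The first step below matters most.

1. Make reading the control. Display a neutral factual article, such as a history of stained glass, and ask participants to read until stopped. Match the room, lighting and duration. Use the film only as an additional arm.

2. Administer the trait questionnaire on a different day, so that the induction cannot color the answers.

3. Score DPDR and absorption separately at baseline, after induction and after touch testing. Test immediately and briefly, because effects may fade within about ten minutes.

4. Write down predictions. Average and high scorers should show more DPDR after mirror or film, little change after reading, and more absorption in every arm. Low scorers may show no DPDR change. Warning people about facial illusions brings no consistent benefit.

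5. Fit state scores with condition × time × trait, including a random intercept for each participant. Contrast reading with the inducing arms combined, then film with mirror. Apply the same contrasts to the touch ratings.

6. Estimate the control group's own change at low, average and high trait values. If its DPDR rises, a lack of group differences cannot establish that dissociation has no effect on touch.

7. If agency is also of interest, use both an implicit timing task and a questionnaire. High scorers may report reduced agency even after reading, so the measures can disagree.

This advice rests mainly on students in one laboratory, and reading has had little testing, which makes step 6 essential. Pilot the control before extending it to patients or substituting a video with an active task.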